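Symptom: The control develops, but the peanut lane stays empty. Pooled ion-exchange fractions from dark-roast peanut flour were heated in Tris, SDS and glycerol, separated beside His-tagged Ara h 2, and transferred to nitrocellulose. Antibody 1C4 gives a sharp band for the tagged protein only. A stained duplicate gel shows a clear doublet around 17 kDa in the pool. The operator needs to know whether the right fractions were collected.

Likely cause: The buffer lacks reductant. Without it, 1C4 can overlook roasted-peanut Ara h 2 while still binding the recombinant, so the control gives false reassurance.

Remedy: Keep the fractions. Combine three volumes of the pool with one of 4× loading buffer containing 300 mM DTT, even if ELISA success suggests preserving the fold. Heat for 10 minutes at 95 °C and blot 2 µg, well separated from an aliquot prepared the old way.

Interpretation: A 16–18 kDa signal appearing only with DTT supports identity. The mechanism is unknown, so test other antibodies separately.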